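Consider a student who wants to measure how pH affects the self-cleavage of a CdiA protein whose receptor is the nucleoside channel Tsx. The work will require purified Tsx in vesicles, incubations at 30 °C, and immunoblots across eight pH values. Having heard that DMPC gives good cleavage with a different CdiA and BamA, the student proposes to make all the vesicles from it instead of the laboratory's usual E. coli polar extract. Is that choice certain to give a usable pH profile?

No. DMPC (14:0 phosphatidylcholine) is the best first choice, but its success is known for an EC93 CdiA fragment with BamA at 25 °C. In that system, cleavage can be undetectable in polar extract, even though extract supports barrel folding. The reason is unknown, and a different receptor or temperature might change the order of the lipids.

Staying with extract therefore risks a blank profile that says nothing about pH. Adopting DMPC untested carries that risk too, as well as the risk of measuring cleavage that does not depend on Tsx. Receptor-free background can be about 10%.

A screen lasting a day or two should come first. Prepare vesicles from DMPC, a shorter phosphatidylcholine and extract, each with and without Tsx, and measure the fraction cleaved at zero and four hours at 30 °C. Where cleavage fails, check receptor recovery, folding and orientation. If all three fail, check the proteins and their binding. If empty vesicles nearly match those containing Tsx, change the lipid or temperature. Run the pH series in a lipid that shows clear receptor dependence, with empty vesicles at every pH.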